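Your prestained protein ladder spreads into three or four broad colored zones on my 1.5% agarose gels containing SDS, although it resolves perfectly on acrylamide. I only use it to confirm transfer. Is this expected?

Yes, that is expected. The pores in 1.5% agarose are too large to sieve ladder-sized proteins well, so the bands run close together and diffuse into broad colored zones. Clean resolution on acrylamide shows that the ladder is fine.

You can keep using it to confirm transfer, though it can't give sizes on these gels, and large polymers may transfer less readily. A Ponceau stain will show evenness across the membrane, and a known polymer-containing sample will confirm that the large material moved too.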